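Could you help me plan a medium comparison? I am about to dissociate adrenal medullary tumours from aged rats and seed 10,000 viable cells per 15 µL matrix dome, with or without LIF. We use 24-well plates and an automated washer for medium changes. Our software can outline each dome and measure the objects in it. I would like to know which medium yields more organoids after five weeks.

Most people would let the software count inside each outline, but that could rank your media wrongly. Adult human pheochromocytoma cells can migrate out and form organoids beyond the matrix from the second week or so, while a network inside tightens into one organoid-like lump. If LIF changes migration, you could misread a change in location as a change in yield. The human observations are few and rats may differ, so check both media as follows.

1. Tile the complete well at 4×, including the dome's depth, at seeding and every week. Save the initial outline.
2. Replace the washer with gentle hand pipetting from a clear area, and look through the withdrawn medium for loose organoids.
3. Score outside organoids, inside organoid-like structures and dense lumps separately, with one size threshold and seeded aggregates excluded.
4. Divide organoid counts by 10,000, reporting location and day and omitting the lumps. Continue slow wells beyond six weeks.
5. Collect medium and a floor rinse before dissolving domes, keep lumps apart, and rescan to confirm recovery.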